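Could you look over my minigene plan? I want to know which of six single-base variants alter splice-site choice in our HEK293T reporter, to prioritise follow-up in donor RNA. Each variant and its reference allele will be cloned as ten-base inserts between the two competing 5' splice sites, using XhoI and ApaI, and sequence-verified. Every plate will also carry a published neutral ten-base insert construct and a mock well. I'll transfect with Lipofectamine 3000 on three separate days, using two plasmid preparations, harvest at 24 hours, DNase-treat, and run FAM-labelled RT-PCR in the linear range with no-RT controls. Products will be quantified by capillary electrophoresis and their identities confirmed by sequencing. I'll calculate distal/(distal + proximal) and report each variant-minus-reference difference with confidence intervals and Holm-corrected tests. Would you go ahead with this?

We can begin with the cloning sites, because they remain in the transcript. XhoI and ApaI contribute sequence beside each insert, and the G run in the ApaI site could recruit splicing regulators. However, each variant and its reference share those flanks and the same spacing, so any constant influence is matched. A variant could still create a motif across a junction, or lose a partner present in its native gene. That limits extrapolation, but your question concerns this reporter, and donor RNA is already the next test.

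Lipofectamine can stress cells, and heavy plasmid expression can saturate splicing factors. Both alleles face the same treatment, though, while separate days, two preparations and the neutral construct should expose instability. Leftover plasmid could act as a PCR template, but DNase and no-RT controls address that, and the mock well reveals cellular background or contamination.

Then we come to measurement. The shorter product may amplify or enter the capillary more efficiently, but linear-range cycling limits this, and both alleles yield products of the same sizes. Residual bias could alter an effect's magnitude but is unlikely to invent one. A FAM-labelled primer gives one fluorophore per product, so longer molecules aren't brighter, and denaturing electrophoresis removes heteroduplex concerns. Sizing and sequencing should identify any new cryptic splice product.

Finally, the insert is retained only when the downstream splice site is used, so a variant could change that isoform's stability and mimic a shift in choice. We have no stated reason to expect this, and an occasional false lead is tolerable when we are ranking six candidates for follow-up.

I would go ahead as planned. I am reasonably confident that the matched comparisons will identify variants that shift splice-site usage in this HEK293T reporter, with the confidence intervals showing how large an effect we might have missed. The remaining risk is that native context behaves differently, which the donor RNA work is there to resolve.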